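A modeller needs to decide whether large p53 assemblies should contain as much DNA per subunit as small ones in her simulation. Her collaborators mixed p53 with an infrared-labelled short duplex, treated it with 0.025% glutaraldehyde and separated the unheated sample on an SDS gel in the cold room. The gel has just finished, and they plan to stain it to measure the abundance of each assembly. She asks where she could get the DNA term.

Scan this gel for dye before staining. Glutaraldehyde's poor reactivity with duplexes suggests that SDS would free the probe, but mildly fixed p53 carries DNA into its tetramer and higher bands.

For band n, dye signal Dₙ is proportional to protein amount × DNA per subunit × fraction retained. Stain signal Pₙ tracks protein amount alone. Dividing cancels that amount, so loading relative to the single tetramer is approximately (Dₙ/Pₙ)/(D₁/P₁).

This assumes equal retention across bands. Retention is unknown, so treat the ratio as a provisional model input, never as absolute stoichiometry.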